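The serial reaction time task is meant to measure learning by how much people slow down when a practised sequence is replaced. I read that they begin adjusting within a few repetitions, so averaging the entire block probably understates the first stumble. Early and late responses need their own scores.

My other reading concerned muscle cells that lack a matrix protein. Fewer receptors reach the surface, but activation per surface receptor rises, and the overall signal barely moves. Both summaries make a large effect look slight by blending it with something that behaves otherwise.

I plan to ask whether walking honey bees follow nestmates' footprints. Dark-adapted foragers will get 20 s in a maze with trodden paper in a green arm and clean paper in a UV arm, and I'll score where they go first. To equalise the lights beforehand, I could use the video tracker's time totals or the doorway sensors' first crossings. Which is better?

The tracker blends an opening decision with everything afterwards, as the block average does, and opposite biases could disappear inside it. Entrants and their stays multiply much like receptors and their activation. Unlike those experimenters, though, I would be building the cancellation into my equipment, so separate scoring alone wouldn't make the lamps neutral.

Bees are slower to abandon UV, and that is probably why equalising time leaves it so dim that roughly two thirds head for green first. My footprints would be in the green arm, so I could report trail following where there was none.

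I'll use the sensors, because the calibration must share the experiment's readout. With clean paper throughout, I'll fit first crossings against log intensity ratio and select the even split. That ought to work, but needs confirming in fresh foragers. I'll keep the tracker for plotting occupancy each second, and compare the footprint group with clean-paper controls on first choice and time course separately.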